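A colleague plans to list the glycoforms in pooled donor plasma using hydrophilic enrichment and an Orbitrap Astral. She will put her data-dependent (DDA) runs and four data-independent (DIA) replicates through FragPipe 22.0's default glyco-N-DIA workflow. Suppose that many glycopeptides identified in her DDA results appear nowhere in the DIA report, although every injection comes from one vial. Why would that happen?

This workflow discards nearly half of the glycopeptide identifications when it turns DDA results into a library. The DIA search looks only for library entries, so the discarded glycoforms seem absent.

The reason for the loss is unsettled. The export may accept only glycans with UniMod identifiers, or it may remove weak or redundant matches.

She should reduce the DDA results and the library to unique peptide-glycan pairs at the same confidence threshold, then compare retention among similarly scoring pairs with and without those identifiers. If only unlisted glycans disappear, she can try extending the builder's UniMod table or switching builders, and repeat the comparison. Other large losses call for inspecting the export filters.

For her glycoform list, a direct Byonic search offers roughly double the library's matches. She should acquire 3 Th DIA windows, have Byonic compute up to two precursors per scan from MS1, and filter each run to a 1% peptide false discovery rate. She should then report matches found in at least two of her four replicates.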